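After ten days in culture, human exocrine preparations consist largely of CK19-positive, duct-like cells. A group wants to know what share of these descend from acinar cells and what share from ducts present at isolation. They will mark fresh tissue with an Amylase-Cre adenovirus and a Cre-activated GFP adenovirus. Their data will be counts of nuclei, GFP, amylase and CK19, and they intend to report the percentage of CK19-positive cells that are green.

Begin with how a green cell arises. It must receive both vectors and then make enough Cre to remove the stop cassette. For an acinar cell, call the probability of delivery d, and the probability of recombination after delivery p. Labelling efficiency is e = d × p.

If a share A of duct-like cells has acinar ancestry, the green share is G = A × e. Hence A = G ÷ e. Reporting G alone credits unmarked acinar descendants to the ducts, and a small e makes the correction unstable.

Longer exposure should raise d. At 37°C, however, p falls meanwhile, because the cells are silencing amylase. At 4°C they remain differentiated and adenoviral transduction still works, so exposure can lengthen without sacrificing p. Cre is probably made in the interval between rewarming and promoter shutdown. The exposure should therefore be long and cold, with warmth afterwards.

1. Wash the clusters twice in PBS on isolation day, settling for five minutes each time.
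2. Suspend them in cold, serum-free Advanced RPMI plus antibiotics.
3. Add each vector in a volume of 100 × cells ÷ infectious titre.
4. Hold at 4°C overnight.
5. Wash, add about 10 mL of medium containing 5% fetal bovine serum per 100 µL of settled cells, and plate at 37°C. Feed every second day.
6. Verify early, before amylase disappears, that GFP is confined to acinar cells and that reporter alone stays dark.
7. Around warm day five, estimate e as GFP-positive cells per nucleus divided by the starting acinar fraction. Expect somewhat under a third of all cells to be green.
8. On day ten, measure G and divide by e.

The estimate assumes that marked and unmarked acinar cells behave alike, and that the mix of lineages changes little before step 7. Support for the cold step is still thin, so verify its advantage against a warm overnight aliquot from the same donor.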